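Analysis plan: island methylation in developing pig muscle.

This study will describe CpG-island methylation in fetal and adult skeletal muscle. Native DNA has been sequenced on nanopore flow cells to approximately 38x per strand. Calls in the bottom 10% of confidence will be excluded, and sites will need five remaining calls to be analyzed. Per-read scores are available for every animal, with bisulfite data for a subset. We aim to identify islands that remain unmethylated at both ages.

Site retention will be measured by context before ages are compared. Mean depth cannot predict it, because low-confidence calls concentrate at particular positions. Around one island site in ten may be lost, although that expectation is weakly supported for pigs.

With a single genome-wide cutoff and strands kept separate, we will record total (N) and passing (V) calls at every site. Filter dropout will be the number of sites with N ≥ 5 and V < 5, divided by all sites in that context. We will report it for islands, GC-content bins, and promoters above and below an observed-to-expected CpG ratio of 0.6. Sites with N < 5 will be tallied separately, and power will come from observed island values of V.

A sensitivity analysis will omit survivors with (N − V)/N above 0.10. Because unmethylated sites appear more likely to vanish, island means may be inflated. We will therefore examine bisulfite values separately for lost, omitted and remaining sites. Consequential losses will prompt evaluation of a looser cutoff or another caller.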